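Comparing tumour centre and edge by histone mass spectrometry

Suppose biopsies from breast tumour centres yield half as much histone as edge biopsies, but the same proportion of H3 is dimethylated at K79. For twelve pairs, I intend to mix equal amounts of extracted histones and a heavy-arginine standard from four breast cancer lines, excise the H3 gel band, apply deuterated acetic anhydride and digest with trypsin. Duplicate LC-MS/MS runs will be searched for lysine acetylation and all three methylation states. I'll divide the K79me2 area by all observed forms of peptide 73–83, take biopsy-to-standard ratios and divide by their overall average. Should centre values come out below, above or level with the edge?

Deuterated acetic anhydride blocks unmodified and monomethylated lysines, so trypsin effectively cuts H3 only after arginine. The different K79 states therefore appear on the same peptide, EIAQDFKTDLR, each with a heavy-arginine counterpart from the standard. Dividing the K79me2 area by the sum of these forms measures the proportion modified, independently of how much histone the biopsy yielded. Mixing equal amounts of histone has already removed the twofold difference in yield, and the common standard corrects for variation in processing and instrument response.

The sum does omit forms that were not searched for, such as phosphorylation at T80 or succinylation at K79. To distort the comparison, these would have to make up a substantial share of the peptide and differ between centre and edge. They are ordinarily very minor beside the unmodified and methylated forms. For illustration, even omitting 2% in one region and none in the other would shift the comparison by only about 2%, within normal measurement scatter.

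Centre values should thus come out level with the edge. The same K79me2 proportion divided by the same standard gives the same ratio, and dividing by the overall average puts both groups near 1, or 0 on a log scale. Individual patients may lie above or below that value, but the twelve paired differences should scatter around zero.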